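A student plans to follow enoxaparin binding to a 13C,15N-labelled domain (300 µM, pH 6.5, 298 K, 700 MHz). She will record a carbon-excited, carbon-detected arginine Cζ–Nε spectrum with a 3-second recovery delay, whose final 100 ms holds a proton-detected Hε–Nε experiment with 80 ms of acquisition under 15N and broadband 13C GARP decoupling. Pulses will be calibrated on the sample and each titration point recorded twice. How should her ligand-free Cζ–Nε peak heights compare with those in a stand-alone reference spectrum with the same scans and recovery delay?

On paper both spectra get three seconds of recovery, so I need to ask whether the carbons experience the same three seconds. The Cζ–Nε experiment starts from longitudinal 13C magnetization. In the reference, that builds up undisturbed. In the combined experiment, it builds for about 2.9 seconds and then meets the inserted sequence.

Proton and nitrogen pulses alone wouldn't worry me much, as they act on other spins and would alter the carbon polarization only modestly through cross-relaxation. The broadband 13C GARP is different, because it irradiates the very spins she is about to excite, with Cζ near 159 ppm. For it to be harmless, Cζ would have to lie well outside its band or be returned faithfully to the z axis. I can't expect either from broadband decoupling. Over 80 ms of repeated rotation, field inhomogeneity and transverse relaxation should largely saturate the stored magnetization.

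That leaves at most about 20 ms to recover. Cζ has no attached proton and relaxes slowly. Taking a rough T1 of two seconds, the reference recovers about 78% of equilibrium, while 20 ms restores about 1%. Some magnetization may survive GARP, depending on offset and cycle timing, so I wouldn't promise an exact ratio.

Would the loss cancel across the titration? Only if it were a constant factor, but the surviving fraction depends on relaxation, which enoxaparin binding can change, and the peaks may be lost in noise anyway. Pulse calibration won't prevent it, and duplicates will simply reproduce it.

I expect her ligand-free peaks to be much weaker than the reference, probably a small fraction of the height and possibly undetectable. She should turn off 13C decoupling during the proton acquisition, accepting slight broadening from small long-range couplings, or move the proton experiment to the start of the recovery delay. She should then repeat the comparison before adding enoxaparin.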